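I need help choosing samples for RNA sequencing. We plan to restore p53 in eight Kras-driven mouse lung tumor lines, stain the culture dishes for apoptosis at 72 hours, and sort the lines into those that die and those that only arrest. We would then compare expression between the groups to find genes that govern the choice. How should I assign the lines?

Measure apoptosis in Matrigel alongside your dishes before assigning any line. In this model, p53 slows growth in both, but death can show at 72 hours only in the gel, so your arrest group could contain lines that p53 kills. Results differ between labs, so check yours. Score cleaved caspase-3 against vehicle in gels, washed monolayers, and monolayers plus all floating cells. Reserve the arrest group for lines that slow down and induce p21 with no rise in any preparation, using a stain proven on apoptotic cells.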